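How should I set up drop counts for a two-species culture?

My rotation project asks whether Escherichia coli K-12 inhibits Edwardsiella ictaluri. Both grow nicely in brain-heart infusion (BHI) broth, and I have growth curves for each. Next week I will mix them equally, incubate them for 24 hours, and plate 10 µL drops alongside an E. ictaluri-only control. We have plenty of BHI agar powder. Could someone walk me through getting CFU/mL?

Get some bovine liver catalase before you pour anything. Despite thriving in the broth, E. ictaluri can grow as patches on BHI agar, and catalase brings back countable colonies.

The suspected cause is peroxide from autoclaving or light exposure, which crowded cells can clear but lone cells cannot. Your E. coli is catalase-positive and might protect nearby cells on the plate. The control would then be undercounted more than the mixture, masking inhibition.

1. Autoclave the agar and let it cool to 45–50 °C so that the enzyme survives.
2. Dissolve catalase freshly, filter-sterilize it, and add it to 100 U/mL. Milligrams per litre equal 100,000 divided by the activity in U/mg, so a 4,000 U/mg lot needs 25 mg.
3. Swirl gently, pour straight away, and refrigerate the plates in the dark.
4. Try a pure dilution series with and without catalase. Counts should drop roughly tenfold per tenfold dilution. Patches followed abruptly by nothing suggest that lone cells are failing. If supplemented plates show this, confirm that the enzyme bubbles in hydrogen peroxide and pour again.
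5. Plate each species separately to confirm that you can recognize the yellowish E. ictaluri colonies. If E. coli looks similar or overgrows them, use a selective agent plus catalase. Measure recovery against nonselective catalase agar, because plain BHI is an unreliable reference.
6. Spot tenfold dilutions from at least three cultures per condition, all on one supplemented batch.
7. Incubate at 30 °C. Look the next morning and at 48 hours, and choose a time when counts are stable.
8. Count separate colonies only. CFU/mL equals mean colonies per drop times the dilution factor, divided by 0.01 mL.

This fix was observed in one strain, and neither the mechanism nor the best dose has been tested. You can drop it if step 4 gives equal, well-separated counts. There is no evidence that your broth needs it.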